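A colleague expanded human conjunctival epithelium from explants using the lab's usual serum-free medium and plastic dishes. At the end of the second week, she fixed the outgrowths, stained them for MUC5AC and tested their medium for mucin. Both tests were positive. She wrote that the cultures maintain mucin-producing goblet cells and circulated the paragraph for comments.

The paragraph establishes that mucin is present, but leaves open when it was made. Such outgrowths can stain and secrete with no detectable MUC5AC mRNA and hardly any full-size protein, perhaps by drawing on old stores.

She should repeat the culture, banking dispase-isolated epithelium from each donor on day 0 and explant-free outgrowths on days 7 and 14. The fresh sample matters most, because the decline begins early.

The deciding assay is MUC5AC RT-qPCR. With ΔCq defined as target Cq minus the mean of stable references, and efficiencies near 100%, she can calculate retention as 2^−(ΔCq later − ΔCq initial). If the references and fresh target amplify but cultured MUC5AC does not, the claim fails.

She should also follow the MUC5AC smear at roughly 500 kDa and above on equally loaded, reduced blots, plus UEA-1-reactive mucin in lysates and equally timed supernatants, per cell protein. Transcript and smear must remain readily measurable, and all four readouts must hold through the second week. Since no thresholds are validated, replicate cultures and pilot donors must supply them.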